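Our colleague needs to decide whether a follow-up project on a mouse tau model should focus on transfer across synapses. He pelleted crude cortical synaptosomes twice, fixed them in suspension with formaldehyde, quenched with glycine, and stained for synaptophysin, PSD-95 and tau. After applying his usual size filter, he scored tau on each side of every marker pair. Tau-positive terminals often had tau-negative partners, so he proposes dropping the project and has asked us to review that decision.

Pairs in these images can come from true synapses or from unrelated particles joined in the tube. Formaldehyde promotes such joining even when used briefly, kept cold and followed by glycine, and pelleting aggregates synaptosomes before any fixative is added. A false pair can pass a size filter, and it tends to weaken any real association between tau on the two sides. The size of that error is unknown, so the decision should wait for a repeat with fresh material.

The main change is to fix with EGS, ethylene glycol bis(succinimidyl succinate), whose leftover reactivity glycine ends permanently. He should also drop every dispensable spin and pause.

1. Prepare positively charged glass by rinsing in ethanol, treating with 1% aminopropyltriethoxysilane (APTES) at 60°C for 20 minutes, rinsing in water three times, and drying.
2. Suspend the sample in ice-cold, amine-free PBS, with one pass through a 27-gauge needle. Tris would use up the fixative.
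3. Make 100 mM EGS freshly in dry DMSO, and fix at 2–2.5 mM for 10 minutes.
4. Stop the reaction with 50 mM glycine, pH 7.0, at 4°C for 30 minutes.
5. Give the negatively charged particles an hour to bind to the glass, without spinning, and wash twice in PBS.
6. Apply 0.05% Triton X-100 for 10 minutes before blocking and staining.

Before scoring tau, he should stain a parallel coverslip for VGLUT1 and VGAT. These largely mark different terminals, so double-positive objects suggest aggregates. He should also confirm that brightfield sizes match an equally dense unfixed sample, and reduce the loading if pairing rises with concentration. Those two checks alone would miss existing aggregates.

All three of his targets can be stained after EGS, although his own antibodies need validation. Support for the improved dispersion is only qualitative, so his controls must establish whether the new pairs are reliable enough to guide the project.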